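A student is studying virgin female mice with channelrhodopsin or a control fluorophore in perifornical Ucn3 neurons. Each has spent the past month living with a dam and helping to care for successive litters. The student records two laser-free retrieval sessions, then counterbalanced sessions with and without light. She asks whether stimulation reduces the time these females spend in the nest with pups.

Each measurement reflects a female's accumulated experience with pups together with any effect of the light.

Question 1. When can recording a baseline hide suppression?

It can do so when the baseline is a virgin's first encounter with pups. That single unstimulated session can establish parenting that later stimulation fails to override. Pup-naive females are therefore tested ON, OFF, ON against identically treated controls.

Question 2. Does that concern require a different schedule here?

No. Although these females are virgins, they have cared for litters for a month. Their first encounter is long past, and two short baselines add very little experience. Putting the laser first would not make them naive again, so the student's schedule is appropriate.

Question 3. How should she analyse and report the data?

She should use the baselines to confirm stable behaviour, calculate each female's light-minus-no-light difference in nest time, and compare those differences between opsin and control groups. Her conclusion applies to experienced females. A small effect would not tell her how naive females respond.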